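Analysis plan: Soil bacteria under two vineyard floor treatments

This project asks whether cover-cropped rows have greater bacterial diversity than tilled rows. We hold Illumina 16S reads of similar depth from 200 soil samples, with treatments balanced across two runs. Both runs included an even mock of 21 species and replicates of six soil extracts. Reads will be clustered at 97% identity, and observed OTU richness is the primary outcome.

The abundance cutoff will never be raised simply to bring the mock to 21 OTUs. The mock has no rare members, so it cannot reveal how many real soil taxa a severe filter deletes.

1. We will remove PhiX and other non-16S reads, then cluster and check chimeras with UPARSE. This choice matters greatly, as QIIME 1 uclust can leave hundreds of artefactual OTUs in a mock.

2. We will delete OTUs seen only once or twice in the entire table.

3. We will provisionally delete OTUs whose total is below 0.00005 × all reads (0.005%). With 200 samples, an OTU unique to one needs 200 × 0.005% = 1% of that sample's reads to survive.

4. With treatments masked, we will count retained OTUs in every soil and mock at 0.0005%, 0.001%, 0.005%, 0.01% and 0.05%. We will keep 0.005% unless it discards credible OTUs abundant in a few soils, in which case we will go lower.

5. We will confirm recovery of all 21 species and compare segments of each additional mock sequence with the references. Mosaics indicate chimeras, and matches to other libraries suggest contamination, a frequent source of UPARSE leftovers. If the mock remains several times too rich, we will investigate contamination and move to mothur or a denoiser.

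6. We will estimate leakage from the fraction of foreign reads in the mock and treat trace detections cautiously. That fraction is a total and will not become a per-OTU cutoff. Whole-table filtering cannot remove leakage from abundant OTUs.

7. We will rarefy to a common depth and report whether the treatment difference persists at every cutoff, comparing only identically processed samples.

The default cutoff is conventional, and labs disagree on whether it suffices. We will check it through between-run agreement of the mock and replicate extracts. True soil richness is unknown, so our conclusions will be relative.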